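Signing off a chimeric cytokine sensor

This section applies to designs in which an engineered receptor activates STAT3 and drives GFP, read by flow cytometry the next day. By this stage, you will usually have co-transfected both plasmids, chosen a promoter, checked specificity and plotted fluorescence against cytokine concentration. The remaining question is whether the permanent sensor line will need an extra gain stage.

1. Integrate the receptor using a selectable transposon before judging sensitivity. Transient EC50 values can be over a hundredfold too high, probably through uneven plasmid uptake, which dose adjustments do not remove.
2. Select for about ten days, until untransfected cells die. Use the pool, since most improvement can precede cloning.
3. Supply the reporter and measure EC50 beside transient cells, because the shift is poorly documented across receptors.
4. Add gain only if stable cells lack graded responses above the vehicle mean plus three standard deviations at target concentrations, since EC50 alone cannot establish detection.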